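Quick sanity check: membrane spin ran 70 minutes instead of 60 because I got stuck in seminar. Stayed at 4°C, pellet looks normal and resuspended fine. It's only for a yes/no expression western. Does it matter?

No, it doesn't matter. An extra ten minutes at 4°C just packs the membranes slightly more tightly, and yours resuspended fine. Note the actual time in your notebook and run the western as planned.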